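Optogenetics in a maze is meant to reveal whether particular neurons help a mouse remember which arm is new. Yet light during the delay and test can drop even mice lacking the light-sensitive protein to chance, possibly by distracting them. No preference then remains for the real manipulation to abolish.

What I take from this reading is that a sham can spend the whole range of a measurement. The groups then tie whether or not the treatment works.

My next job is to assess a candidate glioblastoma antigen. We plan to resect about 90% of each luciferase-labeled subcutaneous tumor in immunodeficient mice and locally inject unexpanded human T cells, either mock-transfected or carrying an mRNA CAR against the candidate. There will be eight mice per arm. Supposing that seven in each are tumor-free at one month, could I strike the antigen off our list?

My mock injection, like the light, is an intervention in its own right, and it could exhaust the scale. The mock recipients correspond to the illuminated controls, and universal remission to chance performance. Unexpanded T cells without a CAR can clear roughly 80–100% of these remnants, perhaps through alloreactivity or high local numbers. A tie would therefore say almost nothing, and I might discard a useful target.

The remedies differ, because stray light can be covered, whereas I can't deliver this CAR without T cells. Timing offers a way out: expanded CAR cells act during days 2–8, and control regressions begin around day 8. I'll make early burden primary, imaging after surgery and every two days, and compare changes in log bioluminescence against same-donor mock cells. I'll also consider five days of expansion, which lowers background remission. If I keep unexpanded cells, or give one dose instead of two, I must pilot that window first.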